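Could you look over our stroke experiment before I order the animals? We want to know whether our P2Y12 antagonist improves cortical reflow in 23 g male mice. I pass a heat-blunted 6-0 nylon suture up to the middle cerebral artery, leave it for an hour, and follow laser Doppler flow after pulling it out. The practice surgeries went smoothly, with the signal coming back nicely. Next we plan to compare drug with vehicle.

Your signal already comes back without treatment. Plain nylon obstructs mostly mechanically, so withdrawal can restore over four-fifths of baseline flow and hide an effective drug.

Add a platelet stimulus by dipping the blunted, disinfected tip repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-drying it. Aim for about 5 µg per filament, checked by weighing a batch before and after. This should hold recovery near a third of baseline, leaving a deficit to treat. The evidence is preliminary, so first compare coated and bare filaments of equal diameter in vehicle-treated mice.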